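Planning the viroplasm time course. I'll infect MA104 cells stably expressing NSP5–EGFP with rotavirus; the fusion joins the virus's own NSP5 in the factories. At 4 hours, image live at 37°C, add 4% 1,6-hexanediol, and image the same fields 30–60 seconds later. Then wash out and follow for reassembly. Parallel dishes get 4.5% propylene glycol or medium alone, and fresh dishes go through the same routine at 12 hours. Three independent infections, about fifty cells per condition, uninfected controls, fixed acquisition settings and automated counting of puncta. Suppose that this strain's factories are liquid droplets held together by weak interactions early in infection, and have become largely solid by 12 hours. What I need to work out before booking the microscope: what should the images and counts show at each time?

The EGFP tag and extra NSP5 could shift the threshold for condensation or the timing of hardening. To spoil your comparison, though, they would have to override the behaviour of factories built with abundant viral NSP5 and NSP2. That is unlikely, particularly as the same reporter is present at both times and uninfected cells will reveal any self-aggregation.

The alcohols also affect membranes and add substantial osmolarity, roughly 0.3 M for hexanediol and 0.6 M for propylene glycol. Both enter cells quickly, however, and serious damage is unlikely within a minute. Neither should appreciably quench EGFP. Use prewarmed solutions, hold focus and wash out promptly.

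At 4 hours, expect most small puncta to disappear or fade sharply within 30–60 seconds of hexanediol, with diffuse cytoplasmic fluorescence rising and total cell signal roughly conserved. Propylene glycol should act similarly, perhaps less completely. Puncta should reform over minutes after washout, not necessarily in the same places. At 12 hours, the larger factories should mostly persist in either alcohol, with counts near baseline, although some may dim and a few small, young ones may dissolve. Medium alone should change nothing, and uninfected cells should remain diffusely fluorescent.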